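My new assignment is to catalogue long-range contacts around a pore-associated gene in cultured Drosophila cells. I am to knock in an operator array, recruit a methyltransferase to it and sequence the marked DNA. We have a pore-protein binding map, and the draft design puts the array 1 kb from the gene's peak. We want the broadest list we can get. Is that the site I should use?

Marks land on accessible DNA that approaches the array, so each list belongs to its insertion site. In budding yeast, arrays within about 3 kb of a pore attachment find several-fold to over tenfold fewer distant contacts than those about 6–9 kb out, despite similar local counts. That isn't established in flies, so I'll compare both placements at this anchor, matching induction, depth and no-array controls. If offsetting reproducibly raises distant counts while local ones hold steady, I'll build the catalogue from the offset array and file it under that coordinate instead of the gene.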